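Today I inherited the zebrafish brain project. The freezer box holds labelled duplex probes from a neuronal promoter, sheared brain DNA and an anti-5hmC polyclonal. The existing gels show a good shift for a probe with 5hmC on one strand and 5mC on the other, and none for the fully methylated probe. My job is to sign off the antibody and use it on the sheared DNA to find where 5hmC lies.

What do those gels actually establish? The antibody sees hmC/mC and ignores mC/mC. I can't conclude that it sees every hmC, because the methyl group across the CpG might be helping. The missing probe is hmC/C, which can stay almost entirely unshifted even with lots of antibody. If ours behaves that way, my map would probably underrepresent those sites. The precedent is only one polyclonal on short oligos, so I need my own measurement.

First I'll choose a stretch of the promoter with one CpG and make it as C/C, mC/mC, hmC/C, hmC/mC and hmC/hmC. The unlabelled strand goes in excess, since stray labelled single strands could give a false duplex result. An hmC strand alone gets its own positive-control lane.

Next I'll mix about 0.75 nM probe with a few micromolar unrelated duplex and antibody at 1:100 or 1:200. The tubes sit at 4°C overnight, and the native gel runs cold. Then I'll widen the dilution range and plot shifted/(shifted + free).

The two curves I care about most are hmC/mC and hmC/C. Each probe has one hmC, so if they separate while mC/mC stays flat, the other strand is influencing recognition.

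For the map itself, we want hmC whatever it faces. I'll denature the brain DNA before immunoprecipitation and carry an IgG control, accepting that pairing information is lost.

If the group later wants hmC/mC sites specifically, an antibody that also takes hmC/hmC won't do. I'd capture native fragments with the MECP2 methyl-CpG-binding domain carrying K109T, V122A and S134N. Its margin over abundant mC/mC is only around tenfold, so I'd also capture DNA treated with T4 β-glucosyltransferase, which blocks binding to hmC/mC. Any peaks surviving that treatment would be flagged as possible background.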